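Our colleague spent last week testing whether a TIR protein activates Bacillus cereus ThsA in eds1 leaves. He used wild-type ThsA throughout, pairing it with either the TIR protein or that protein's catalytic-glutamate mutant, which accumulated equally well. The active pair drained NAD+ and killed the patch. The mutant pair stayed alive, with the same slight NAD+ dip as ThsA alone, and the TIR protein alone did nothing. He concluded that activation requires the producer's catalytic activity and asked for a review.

Check first which protein carries the control mutation. Substitutions in ThsA's SLOG pocket can turn an intended negative control into a lethal NADase, apparently because that domain also restrains the enzyme. Those alleles need comparison with unstimulated wild type before use.

Here the mutation lies in the producer, and ThsA's sensor is untouched in every patch, so the ordinary interpretation holds. The slight dip is the expected basal activity of ThsA, and the further depletion requires a working producer. His conclusion is sound, and he can write it up as it stands.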